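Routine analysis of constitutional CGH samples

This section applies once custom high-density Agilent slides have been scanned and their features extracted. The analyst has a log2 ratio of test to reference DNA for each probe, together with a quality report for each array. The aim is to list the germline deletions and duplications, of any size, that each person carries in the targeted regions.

1. Repeat arrays whose derivative log ratio spread reaches 0.3. Reproducibility already declines above 0.2.
2. Set ADM-2 to 6, with centralization and GC correction but without Fuzzy Zero. Do not tighten it. The score rewards length, so 8 can forfeit half the true calls yet admit broad, shallow artifacts.
3. Accept intervals from two probes upward whose absolute mean exceeds 0.3, because many real variants are that short.
4. Require a third of the probes, or two out of three in three-probe calls, to reach +0.5 for gains or −0.8 for losses. This does the main cleaning, as artifacts rarely approach full single-copy ratios.
5. Have two people review all profiles, including uncalled targets, because software overlooks variants. Grade candidates likely, possible or unlikely against neighbouring probes and noise.
6. Confirm reportable findings independently, and replicate some samples to estimate misses.

The cutoffs are provisional. Test them against local refuted calls and small confirmed variants, loosening step 4 if real ratios are compressed. These amplitude filters are unsuitable for mosaic or tumour material.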